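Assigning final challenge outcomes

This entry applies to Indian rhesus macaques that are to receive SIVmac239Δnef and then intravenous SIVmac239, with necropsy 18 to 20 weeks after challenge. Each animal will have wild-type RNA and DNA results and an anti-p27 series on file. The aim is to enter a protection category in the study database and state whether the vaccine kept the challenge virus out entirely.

1. Secure nodes and spleen from unchallenged animals matched for vaccine and time since vaccination. Macaques negative by PCR and unboosted by serology can still have node CD8+ responses to Nef. These probably mark controlled or cleared infection, but background needs excluding, and pre-challenge blood cannot do that.

2. Add naive and wild-type-infected controls and blind all samples, so that expectations cannot steer scoring.

3. Expose viable mesenteric node cells to challenge-specific Nef peptides for 14 hours (15-mers, overlap 11, 5 µg/ml). This targets a region the vaccine lacks.

4. Stain for IFN-γ, TNF-α, IL-2 and IL-17. Subtract medium-only values per combination to remove spontaneous activity, and score CD8+ responses above 0.01%.

5. Stain spleen with KK77 to seek wild-type Nef itself. Expect protected recipients of this vaccine to look uninfected, so a blank section doesn't cancel a node response.

6. If unchallenged tissues react similarly, make no changes on that assay. If only challenged animals react, enter "probable controlled or cleared infection" and provisionally class stain-positive animals as intermediate. T cell responses alone are unproven grounds for reclassification, so record them and retain the existing category.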